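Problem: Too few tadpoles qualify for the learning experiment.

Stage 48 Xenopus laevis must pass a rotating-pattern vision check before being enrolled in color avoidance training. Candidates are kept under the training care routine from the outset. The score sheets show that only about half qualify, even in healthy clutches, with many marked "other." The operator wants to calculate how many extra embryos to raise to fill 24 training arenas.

Remedy: Repeat the check on fasted animals before using that pass rate. The training routine keeps tadpoles full, and full ones often lie still, so you may be rejecting sighted candidates. Hold all of them in clean medium without food for 24 hours, test without food, and base your numbers on the new rate. This duration is customary rather than optimized, so verify activity and health in one dish first. Afterward, restore meals at once, and supply food before and throughout training.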